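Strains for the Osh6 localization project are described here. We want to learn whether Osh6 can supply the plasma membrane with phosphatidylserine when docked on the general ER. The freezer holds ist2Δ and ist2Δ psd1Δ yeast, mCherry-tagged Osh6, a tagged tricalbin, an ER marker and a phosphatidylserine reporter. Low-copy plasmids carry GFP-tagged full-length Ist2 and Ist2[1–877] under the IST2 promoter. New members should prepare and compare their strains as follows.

1. Build a dedicated relocation construct instead of relying on Ist2[1–877]. Removing residues 878–946 can make Ist2 mislocalize and apparently aggregate, even with its own promoter, so defects may reflect lost functional protein. Graft residues 704–761, the complete Osh6-binding region, onto the cytosolic face of a well-behaved ER resident. The graft is untested, so pilot several carriers and use the truncation only for comparison.

2. Put a spacer on the ER side, trying 23 and 40 residues. In Ist2, a linker reduced to the binding region alone gives more puncta and poor transport, and this extra distance corrects both.

3. Make a prenylated version of Ist2[1–877] to test the native anchor's role. The substitute anchor rescues localization, suggesting that the disordered tail needs both ends attached. It restores tethering, so it cannot send Osh6 to the general ER. Avoid using the tail alone, which gives very weak, sometimes punctate fluorescence.

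4. Image all constructs in ist2Δ cells beside full-length Ist2, because endogenous protein could conceal defects by dimerizing. Peripheral patches overlapping the tricalbin indicate contact sites. General ER targeting should match the ER marker, including the nuclear ring. If faint signal or stray puncta recur across transformants, redesign, since choosing dimmer colonies is unlikely to solve it.

5. Score Osh6 recruitment against a binding-site mutant of each construct. Some Osh6 is normally cytosolic, and a correctly placed protein can still recruit poorly if its binding region lies too near the ER.

6. Test function with the phosphatidylserine reporter and by growth of ist2Δ psd1Δ cells without ethanolamine. Attribute a defect to location only for constructs that pass steps 4 and 5.

Aggregation has not been shown biochemically, and outcomes elsewhere are mixed. Check the truncation by imaging with your own tag and expression conditions before building an experiment on it.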